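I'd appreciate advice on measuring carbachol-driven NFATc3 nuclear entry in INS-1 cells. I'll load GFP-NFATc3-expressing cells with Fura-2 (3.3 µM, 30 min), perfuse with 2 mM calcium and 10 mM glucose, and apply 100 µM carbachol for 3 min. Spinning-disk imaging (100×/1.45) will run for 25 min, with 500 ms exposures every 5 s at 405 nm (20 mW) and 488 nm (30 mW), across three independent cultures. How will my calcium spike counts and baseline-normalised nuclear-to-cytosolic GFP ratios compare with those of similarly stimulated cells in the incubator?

The comparison assumes that observation leaves the cells unchanged, so the light dose comes first. Three hundred exposures of 500 ms give 150 seconds at each wavelength, or nominally 3 J at 405 nm and 4.5 J at 488 nm. Even if only a tenth reaches a field about 100 µm across, the violet dose is roughly 3 kJ/cm². Tens to hundreds of J/cm² can stress mammalian cells, so optical losses are unlikely to make this harmless.

Violet light excites flavins and porphyrins as well as Fura-2, generating reactive oxygen species, and INS-1 cells have weak antioxidant defences. Oxidation can promote calcium release and influx while impairing clearance. The resulting calcium activates calcineurin and drives NFATc3 into the nucleus, mimicking the intended response. Baseline normalisation cannot remove this effect, because it builds during the recording.

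Fura-2 also buffers calcium, which can blunt spikes and calcineurin activation. At this ordinary loading, that effect is probably modest and cannot be relied on to offset the light. Separately, sampling every five seconds will miss brief spikes, so recorded counts may understate the activity actually occurring under the microscope.

The imaged cells will most likely have extra calcium activity and higher, more persistent nuclear-to-cytosolic ratios than incubator cells, especially late in the run and even without carbachol. Badly injured cells may instead stop spiking and hold calcium high. The size of the excess needs measuring, using vehicle-treated cells under the full illumination and comparing endpoint GFP ratios with unilluminated fields in the same dish, with and without carbachol. Since 10 mM glucose itself supports spiking, the useful sign is activity that grows with light dose. Exposure should be cut at least tenfold, preferably with a red calcium indicator replacing 405 nm excitation and GFP imaged every 30 to 60 seconds at 37°C, until illuminated and unilluminated cells agree.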